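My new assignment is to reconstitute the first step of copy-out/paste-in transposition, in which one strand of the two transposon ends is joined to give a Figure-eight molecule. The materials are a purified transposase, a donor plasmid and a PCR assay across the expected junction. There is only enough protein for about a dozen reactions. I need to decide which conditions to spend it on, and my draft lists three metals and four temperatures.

All twelve tubes in that draft share one supercoiled donor, and all could be blank for that reason alone. Supercoiling can leave end joining undetectable even when it helps the same enzyme integrate. Topology therefore gets tested first.

I will open the plasmid at one backbone site, away from the ends and flanking DNA, and only then add transposase. A matched amount stays supercoiled for comparison, since this behavior is not established across transposases. Digesting afterward would reveal nothing if no strands had joined. Metals and temperature can wait.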